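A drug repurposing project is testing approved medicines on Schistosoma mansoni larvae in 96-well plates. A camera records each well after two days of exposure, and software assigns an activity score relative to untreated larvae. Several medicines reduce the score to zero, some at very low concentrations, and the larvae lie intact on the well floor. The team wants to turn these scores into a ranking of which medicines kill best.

Rank killing with an independent viability stain, and label the camera scores as motility inhibition. Movement requires both life and working muscles, so the fraction moving equals the fraction alive multiplied by the fraction of survivors able to move. A paralysing medicine can drive the second factor to zero, at any potency, while leaving the first untouched. The product therefore cannot reveal survival.

Measure survival directly with fluorescein diacetate and propidium iodide, first validating the conditions on live and heat-killed larvae of this species. Calculate percentage dead as 100 × red-only / examined, listing ambiguous larvae separately. Without staining, survival remains undetermined.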